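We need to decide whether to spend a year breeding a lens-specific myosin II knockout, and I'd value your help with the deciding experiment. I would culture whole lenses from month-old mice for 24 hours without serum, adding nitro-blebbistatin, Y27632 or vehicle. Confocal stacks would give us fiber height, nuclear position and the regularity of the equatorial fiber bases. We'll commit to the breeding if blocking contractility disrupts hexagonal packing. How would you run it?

Your decision requires controls that still have hexagons to lose. In unsupplemented serum-free medium, equatorial fibers lose their hexagonal bases and acquire extra protrusions within the day. Drug and vehicle could both look disordered, and you might drop a worthwhile project.

Begin by putting 1 ng/mL FGF2 in the medium for all the main groups. M199 with 0.1% BSA is a workable base. This keeps the youngest fibers near normal and supports elongation. Stay away from the explant dose of about 100 ng/mL, since as little as 5–25 ng/mL tightens the very packing you want to measure.

Next, treat for 24 hours with 40 µM nitro-blebbistatin against a matched 0.2% DMSO control, and with 50 µM Y27632 against water. Resist going higher. In this FGF2 concentration, fibers may look abnormal at about 50 and 100 µM, respectively, although those boundaries are approximate. If you also want to ask whether either drug reduces protrusions, include drug and vehicle groups without FGF2, because it suppresses protrusions itself, even normal ones.

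Fix some littermate lenses at dissection and stain everything together with phalloidin and a nuclear dye. Compare the vehicle lenses with the fresh ones zone by zone. Fresh fibers anchored at the fulcrum have smooth hexagonal bases, while those just detached begin to show posterior lamellipodia. If your controls have spikes among the hexagons, try fresh FGF2 or a higher dose first, and repeat before judging the drugs.

Finally, score packing blind in the anchored zone, treating each mouse as a replicate. Expect both inhibitors to shorten young fibers and move their nuclei apically, which shows that they are acting.

If the controls resemble fresh lenses and the inhibitors disrupt the hexagons, start breeding. If the fibers shorten but their packing holds, your criterion has not been met, so put the cross on hold.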